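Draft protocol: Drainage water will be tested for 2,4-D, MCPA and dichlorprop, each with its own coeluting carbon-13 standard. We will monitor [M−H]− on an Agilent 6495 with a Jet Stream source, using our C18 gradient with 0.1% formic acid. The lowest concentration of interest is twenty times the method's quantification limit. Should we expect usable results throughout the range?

Comments: Suppression by dissolved organic matter is the familiar concern, but the coeluting labeled standards compensate for it.

A general-purpose additive also invites a question, because electrospray can penalize particular compound classes severely in an otherwise serviceable eluent. On this source, most sartans give about a tenth as much [M+H]+ in formic acid as in 1 mM ammonium fluoride, for reasons still unknown.

Such a loss requires a susceptible class, however, and all three targets are phenoxy acids measured in negative mode. These differ by only 20–40% between the two additives on this instrument, which is immaterial with a twentyfold margin. Expect quantifiable peaks throughout.

1. Prepare the 0.1% formic acid eluents as drafted.
2. Run the normal blanks and calibrators.
3. Inject the samples and quantify against the labeled standards.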